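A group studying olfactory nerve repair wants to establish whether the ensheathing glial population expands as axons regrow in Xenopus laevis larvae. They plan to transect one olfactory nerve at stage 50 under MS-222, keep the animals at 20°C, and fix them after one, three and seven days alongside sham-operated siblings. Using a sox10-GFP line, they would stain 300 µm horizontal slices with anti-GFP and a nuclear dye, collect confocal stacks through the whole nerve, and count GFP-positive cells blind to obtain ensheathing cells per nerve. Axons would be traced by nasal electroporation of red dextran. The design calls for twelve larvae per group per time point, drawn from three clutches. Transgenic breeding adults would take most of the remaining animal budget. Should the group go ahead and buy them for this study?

The sampling looks reasonable to me. Sham siblings control for normal growth, three clutches cover family differences, and one to seven days plausibly spans injury and early regrowth. Thinner slices would stain better but fragment the nerve, while thicker ones preserve it but impede antibodies. At 300 µm, larval tissue should be workable with good permeabilization.

The count, though, depends on GFP marking ensheathing cells. Sox10 is a good marker of these glia in mammals and birds, which makes the choice tempting. But a transgene carries only some of a gene's regulation, and nothing stated shows that this line labels the larval olfactory nerve.

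Does the stage help or hurt? In an early embryo, a neural crest reporter should be bright, but there is no mature nerve to cut. In an older larva, the nerve is accessible, but embryonic GFP has been degraded or diluted, so labeling requires continued transcription in differentiated glia. Stage 50, typically about two weeks old, is well into that second situation. Anti-GFP can amplify weak expression but cannot rescue a silent construct.

Partial labeling could be more misleading than none. If injury switches the reporter on in resident cells, GFP counts would rise without any population growth, and neither shams nor blinding would expose that. The dextran labels axons, so it offers no independent count of glia. I don't know that the line will fail, but most of the remaining budget would rest on an untested property.

I am confident they should not buy the adults yet. They should obtain a few fixed stage 50 larvae of this exact line, both intact and transected, and run their staining. They should buy only if GFP labels most of the elongated cells wrapping the olfactory axons, judged against the nuclear dye, in a similar proportion under both conditions.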